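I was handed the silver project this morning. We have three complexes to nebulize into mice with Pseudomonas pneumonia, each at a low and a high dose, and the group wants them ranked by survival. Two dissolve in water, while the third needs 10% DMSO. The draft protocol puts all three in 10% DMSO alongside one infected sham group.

Survival figures arise from drug and solvent acting together, and a sham captures only the solvent. DMSO may erase most or all of a soluble complex's high-dose benefit, reversing its dose response. I'll therefore keep my two soluble complexes in water and give each vehicle its own concurrent infected sham. Their DMSO versions will serve only as bridging arms, at both doses. The evidence is thin, so I'll check whether benefit, meaning treated minus matching sham survival, differs between vehicles at each dose. If so, I'll rank only within vehicles.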